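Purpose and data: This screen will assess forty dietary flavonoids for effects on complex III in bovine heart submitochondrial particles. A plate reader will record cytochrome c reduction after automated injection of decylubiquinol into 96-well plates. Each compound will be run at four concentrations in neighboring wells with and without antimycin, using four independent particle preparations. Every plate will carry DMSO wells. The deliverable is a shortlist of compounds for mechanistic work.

Analysis: Compounds will be classified by which component rate changes. Ranking on well-to-well differences alone could select redox-active flavonoids that merely accelerate the antimycin wells. Pairing by concentration does not prevent this, because side reactions competing for substrate may run at different speeds in the two wells.

We will tabulate initial total rate (T), antimycin-insensitive rate (B) and S = T − B. Changes from the same preparation's DMSO wells will be partitioned as ΔS = ΔT − ΔB, with confidence intervals across preparations. Each compound's main panel will show all three rates in common absolute units.

Classification: Reduced T with stable B will be labeled candidate inhibition. Increased B with steady T will be labeled suspected interference, with inhibition undemonstrated. Reduced T with increased B will be labeled possibly mixed. Cases with wide ΔT intervals will remain unresolved.

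Confirmation: Compounds that increase B will be replated without particles, with cytochrome c, quinol or both. Negative wells will not exclude a particle-dependent bypass. Respirometry will precede any catalytic claim, including for suspected interferers, which may also inhibit.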